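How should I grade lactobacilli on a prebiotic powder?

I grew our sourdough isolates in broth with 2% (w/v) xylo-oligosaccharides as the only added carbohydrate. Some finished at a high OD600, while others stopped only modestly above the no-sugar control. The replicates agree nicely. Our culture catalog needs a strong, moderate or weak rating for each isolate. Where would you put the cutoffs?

Best answer: First regrow the isolates at about 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, especially any you might rate moderate or weak. Your ratings assume that yield levels off when sugar is plentiful. It can instead peak and decline, so a 2% reading can miss nearly half of a strain's best yield, however well the replicates agree.

Keep the inoculum and broth strength fixed, and include a known utilizer, a no-sugar control and a positive control sugar (lactose, if your isolates use it). Follow biological triplicates for about 72 hours, since growth may resume after a pause.

Plot blank-corrected final OD against concentration. For each isolate, the fraction you missed is 1 − (OD at 2% / peak OD). Confirm the peaks independently, then set cutoffs using a concentration near them, keeping a second because isolates may differ. List concentrations and peaks in the catalog, and flag changed ratings.

Evidence for this decline is narrow and concerns a bifidobacterium on 2′-fucosyllactose. Your series will show whether it happens with your organisms and powder.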